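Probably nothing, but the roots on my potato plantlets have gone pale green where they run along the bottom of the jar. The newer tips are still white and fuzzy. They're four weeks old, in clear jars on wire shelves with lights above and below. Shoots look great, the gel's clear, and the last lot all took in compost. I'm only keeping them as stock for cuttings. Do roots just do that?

Yes, that's normal. Potato roots make chlorophyll when exposed to light, and yours are lit from below through clear gel. White tips mean they're still growing, and the fuzz is root hairs. With clear gel and good shoots, there's nothing to fix, and the greening won't affect your cuttings.

Four weeks is a good age to take the next round:

- Cut single nodes, each with a leaf, onto hormone-free MS with 2 to 3% sucrose, or your usual medium.
- Keep them at about 20 to 22°C with 16 hours of light, and repeat every four to six weeks.
- If they're going into compost, rinse off any gel and keep them covered for the first week.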